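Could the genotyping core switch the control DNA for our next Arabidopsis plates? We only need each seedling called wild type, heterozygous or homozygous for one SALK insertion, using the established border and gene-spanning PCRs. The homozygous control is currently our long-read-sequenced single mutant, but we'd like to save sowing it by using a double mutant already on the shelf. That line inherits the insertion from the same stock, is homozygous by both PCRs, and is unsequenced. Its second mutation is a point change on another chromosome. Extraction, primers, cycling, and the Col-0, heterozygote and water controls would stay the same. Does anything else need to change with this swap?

The homozygous control has to show what two copies of the insertion look like in your assay: a border product and no wild-type product from the gene-spanning reaction. The double mutant already gives that pattern in both PCRs, and it inherits the insertion from the same stock, so the primers are detecting the same junction.

The second mutation could interfere if it altered a primer site or the amplified region, but a point change on another chromosome does neither. The lack of sequencing would matter if you needed to exclude additional insertions or rearrangements, which SALK lines can carry, for example when attributing a phenotype to the gene. Here you are only calling genotypes at one locus, and hidden changes elsewhere in the control would not alter the bands from your seedlings. Poor DNA would show up as a missing border band, while the unchanged Col-0, heterozygote and water controls still cover failure of the spanning reaction, detection of both alleles and contamination.

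Go ahead with the double mutant as the homozygous control. Nothing else needs to change.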